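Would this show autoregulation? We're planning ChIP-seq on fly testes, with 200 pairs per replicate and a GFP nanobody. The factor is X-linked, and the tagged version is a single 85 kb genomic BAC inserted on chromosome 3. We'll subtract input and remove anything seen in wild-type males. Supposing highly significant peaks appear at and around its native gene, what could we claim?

You'd be comparing regions that differ in something besides binding, and that something enters the score. Whenever that happens, the cases richest in it collect undeserved credit. In memory tests, for example, rejecting a lookalike picture counts as noticing a change, so people earn points for simply failing to recall the original.

Here the free points probably come from copy number. The BAC sits on chromosome 3, but its reads map to the X, doubling coverage there in males. Doubling ChIP and input doubles their difference, so weak background could read as autoregulation.

Those peaks alone would support no claim. Suspect calls can crowd a BAC's whole source region and survive both your controls. Put aside everything between the clone's ends, regardless of significance, and build the motif from the other peaks. Recover a peak only with independent backing, such as a strong match near a distinct summit, provided random windows there rarely match. Without that, report binding at the factor's own gene as unresolved.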